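No peak, so no product. That's the hasty verdict when liquid from a reactor of leaky E. coli is acidified, clarified and chromatographed. But heat that liquid in detergent, run a gel, and plenty of peptide can appear. It was probably shut inside membrane vesicles, even though small-plate cultures assay perfectly well.

So a method can work on one sample and fail on the next, if the share of material behind a barrier changes. Now try some immunology.

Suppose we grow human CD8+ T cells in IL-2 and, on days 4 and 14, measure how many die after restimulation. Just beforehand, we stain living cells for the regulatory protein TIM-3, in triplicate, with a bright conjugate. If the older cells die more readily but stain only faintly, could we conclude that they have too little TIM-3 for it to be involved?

Think of each cell as a large vesicle. Our antibody, like the acid, leaves it unopened. And it happens that day 14 is our reactor sample: late effectors hold much of their TIM-3 inside, so the total can increase while the surface dims. We'd be dismissing a protein that had become more abundant, and that can still promote this death.

So measure surface and total together. Stain two aliquots, fix in 2% paraformaldehyde, permeabilise, and stain one again. Follow each signal from early to late, and check the total on a whole-cell blot. Then, to test involvement, use knockdown, because a blocking antibody is stuck outside too.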